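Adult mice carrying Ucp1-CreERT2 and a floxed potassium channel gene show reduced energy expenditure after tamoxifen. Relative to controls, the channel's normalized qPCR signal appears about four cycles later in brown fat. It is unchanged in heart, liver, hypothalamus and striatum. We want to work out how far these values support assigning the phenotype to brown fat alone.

Start with a sample containing T copies of the transcript. If the cells that recombine supplied a fraction f, complete loss leaves T(1 − f). Each cycle doubles the product, so the delay is −log2(1 − f). Four cycles corresponds to about 94% loss, whereas f = 0.02 gives 0.03 cycles, well within noise. A structure outside the dissection contributes f = 0, however completely it recombines.

It follows that adding plausible organs cannot establish exclusivity. Ucp1-CreERT2 can recombine in a small minority of choroid plexus cells without moving any of these values.

Finding such sites requires a signal read cell by cell, before samples are chosen. Cross the driver to Rosa26-tdTomato under matching age, induction and temperature, with Cre-negative and uninduced controls. Survey widely and section, retaining the ventricular plexus. Then enrich each labeled site by dissecting it alone, and test for the recombined channel allele. Where channel loss could explain the phenotype, confirm by local deletion.

Absent that survey, report the tested tissues and name the plexus as unexamined, noting that the evidence there is only qualitative reporter labeling.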